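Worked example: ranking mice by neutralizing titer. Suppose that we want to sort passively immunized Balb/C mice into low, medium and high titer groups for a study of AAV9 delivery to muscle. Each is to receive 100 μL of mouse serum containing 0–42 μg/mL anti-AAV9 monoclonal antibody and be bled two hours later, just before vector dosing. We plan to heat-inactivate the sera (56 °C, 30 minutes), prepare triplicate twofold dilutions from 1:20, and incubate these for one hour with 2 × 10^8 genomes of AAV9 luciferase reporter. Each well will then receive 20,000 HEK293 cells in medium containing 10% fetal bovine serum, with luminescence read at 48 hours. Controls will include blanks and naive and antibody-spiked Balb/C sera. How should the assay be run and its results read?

AAV9 transduces HEK293 cells inefficiently, so the first thing to consider is whether there will be enough signal to inhibit. Here, 2 × 10^8 genomes on 20,000 cells gives 10,000 genomes per cell, which with a sensitive luciferase readout should be well above background at 48 hours. The inefficiency is also shared by every well, so it will not reorder the mice.

The antibody range is reasonable too. The top dose is 4.2 μg, which in roughly 1 mL of plasma gives about 3–4 μg/mL, or 150–200 ng/mL at 1:20. A potent neutralizing monoclonal should remain active for several further twofold steps, while the lowest doses may fall below the first dilution.

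We therefore run the assay as planned. We heat all test and control sera alike, which inactivates complement while leaving IgG essentially intact, and prepare about eight dilutions, from 1:20 to 1:2,560. After the hour with reporter at 37 °C, we add the cells and read luminescence at 48 hours. Each plate carries blanks, naive serum and antibody-spiked serum.

To read the results, we subtract the blank, average the triplicates and express each value as a percentage of the signal with naive serum at the same dilution. Naive wells should be bright, and the spiked control should show inhibition that fades with dilution. The titer is the reciprocal dilution giving 50% inhibition, preferably interpolated from a fitted curve. For example, 35% of control signal at 1:80 and 65% at 1:160 gives a titer of about 110. Sera that do not reach 50% inhibition at 1:20 are reported as below 20, as expected for mice given no antibody.

Titers should rise roughly in proportion to antibody dose. We rank the mice by measured titer and divide them into low, medium and high groups, regarding animals within one twofold step as similar.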